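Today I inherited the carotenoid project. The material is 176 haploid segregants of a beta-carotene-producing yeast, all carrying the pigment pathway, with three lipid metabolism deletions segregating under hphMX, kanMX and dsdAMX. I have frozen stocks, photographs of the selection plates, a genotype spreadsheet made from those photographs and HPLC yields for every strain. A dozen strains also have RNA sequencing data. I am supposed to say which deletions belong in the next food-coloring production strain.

My recommendation will only be as good as the spreadsheet, and its weakest column is the one read from D-serine. Such calls can fail much more often than hygromycin or G418 calls. If heavy pigment producers grow poorly and get scored as noncarriers, I could reject a useful deletion. Even random, symmetric mistakes at rate e would leave only about 1 − 2e of its effect, given balanced alleles.

I am tempted to inspect the parental patches, count carriers and move on. But the parents do not cover these backgrounds, and false positives can offset false negatives. Repinning would reproduce any systematic fault.

Most of my effort therefore goes into colony PCR of the dsdAMX locus in all 176, straight from the stocks behind the HPLC runs. That fits in two PCR plates, with both parents and a no-template well on each. I need an outside primer plus one in the cassette and one in the intact gene, placed to give clearly different lengths. I will repeat wells that yield nothing. Strains yielding both lengths get restreaked and have their ploidy checked.

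For the two antibiotic markers, I will keep the photographed calls and amplify around 30 strains representing all eight classes. Any real mismatch sends that whole locus to PCR. No mismatches would mean only that the rate is probably under 3/30.

The RNA data offer a free cross-check, since a deleted gene should have no more than background reads. Had every strain been sequenced, I could skip the extra PCR.

Next I will tally mismatches by direction, source plate and the other deletions, and retest each from a purified colony. The sheet will keep the photograph call, molecular call and final call side by side. Anything undecided stays empty. After checking segregation again, I will model yield on the final calls.

The case against these plates is not extensive, and ours may be fine. The tally will tell me.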